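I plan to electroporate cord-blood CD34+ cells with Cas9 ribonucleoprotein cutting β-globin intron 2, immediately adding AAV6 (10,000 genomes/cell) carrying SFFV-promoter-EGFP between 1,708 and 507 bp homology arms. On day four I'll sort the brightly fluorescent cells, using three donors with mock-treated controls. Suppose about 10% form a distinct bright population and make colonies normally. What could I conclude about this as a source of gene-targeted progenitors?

The obvious reading is that the bright 10% have integrated the cassette at the β-globin cut and are still functional progenitors.

What could undo that? SFFV drives EGFP wherever the cassette sits, so unintegrated AAV genomes can make cells fluoresce, and some will remain on day four. To mislead you, though, they would have to produce a separate bright population. In cycling CD34+ cells, episomal expression is generally dim and fades with division, whereas an integrated SFFV cassette gives much stronger, sustained expression. Sorting a distinct bright peak exploits exactly that difference. Random integration could also give bright cells, but at this dose I'd expect roughly a percent of cells or less, well short of 10%. With a targeted break and ample homology on both sides, homology-directed repair is much the likeliest source.

Normal colony formation says that the sorted cells retain progenitor activity through editing and sorting, and agreement across three donors would make that a reproducible result. Junction PCR on individual colonies would supply the exact targeted fraction when you characterise the product. Long-term engraftment is a separate claim from the one you're making.

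So the straightforward reading holds. The day-four bright fraction should be a good source of viable, colony-forming progenitors strongly enriched for β-globin targeting, amounting to about one in ten cells at the sort.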